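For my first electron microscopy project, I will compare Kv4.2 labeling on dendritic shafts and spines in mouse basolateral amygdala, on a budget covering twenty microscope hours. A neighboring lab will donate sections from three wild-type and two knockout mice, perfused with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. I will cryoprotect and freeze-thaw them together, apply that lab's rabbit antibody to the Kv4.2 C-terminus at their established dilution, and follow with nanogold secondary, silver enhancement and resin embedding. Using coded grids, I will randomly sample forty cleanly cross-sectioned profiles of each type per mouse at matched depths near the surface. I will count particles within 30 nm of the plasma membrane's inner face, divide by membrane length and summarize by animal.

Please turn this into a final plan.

The two knockouts answer the biggest worry, since they will show how much membrane labeling this antibody produces without Kv4.2 under your fixation. Uneven penetration is covered by sampling at matched shallow depths, and the C-terminus is cytoplasmic, so your counting window is on the correct side. The antibody bridge will carry some real label beyond 30 nm, but I would expect similar losses in shafts and spines. Antibodies enter the postsynaptic density poorly, so your result will mainly describe extrasynaptic membrane.

The workload looks tight but feasible. Four hundred profiles in twenty hours allows three minutes each, and many fields will contain several that you can measure offline.

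My concern lies between silver enhancement and resin embedding, where you will presumably use osmium to make the membranes visible. Osmium tetroxide oxidizes metallic silver, so particles that developed well can shrink or dissolve, leaving gold cores too small to see at your working magnification. The risk may be greatest near the surface, exactly where you will sample. The knockouts would not reveal this, because they would simply look clean, and you could spend your hours collecting mostly zeros from the wild types. I cannot say how much you would lose, but a standard hour in 1% osmium is an avoidable gamble.

Keep the labeling, sampling and analysis as written, and specify a mild postfixation of 0.5% osmium for about twenty minutes on ice in the dark, identical for all five mice in their separate coded vials. Spend your first microscope hour on one wild-type and one knockout grid, chosen by a colleague and excluded from the counts, to confirm that distinct particles survived along wild-type membranes. If they did, use the remaining nineteen hours for sampling, and report each mouse's paired shaft and spine densities with the knockout values alongside.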